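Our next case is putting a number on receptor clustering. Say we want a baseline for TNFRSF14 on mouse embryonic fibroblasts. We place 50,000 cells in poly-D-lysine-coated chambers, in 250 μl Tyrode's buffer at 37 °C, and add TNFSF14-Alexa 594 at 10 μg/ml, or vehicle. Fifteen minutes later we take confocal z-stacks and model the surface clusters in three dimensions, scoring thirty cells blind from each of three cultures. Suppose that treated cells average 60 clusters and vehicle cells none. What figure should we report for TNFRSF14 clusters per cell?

It is tempting to subtract zero from 60 and report 60 TNFRSF14 clusters per cell. What we have counted, however, is spots of fluorescent ligand, and we can give them the receptor's name only if nearly all that ligand is bound to TNFRSF14.

Could it be bound to something else? TNFSF14, also called LIGHT, binds the lymphotoxin β receptor too, and mouse embryonic fibroblasts express that receptor well enough to be a standard system for studying its signalling. Their TNFRSF14 expression is much less assured. At 10 μg/ml, very roughly 100 to 200 nM of trimer, we have ample ligand to occupy both. The second receptor could therefore account for most or even all of our spots, with nonspecific sticking perhaps adding more.

Our vehicle wells cannot help, because they contain no dye and would be dark whatever the ligand binds. Competition with unlabelled TNFSF14 would reveal nonspecific sticking, but it would displace the label from both receptors alike. We need to compare our cells with matched Tnfrsf14-knockout fibroblasts, and ideally also block or delete the lymphotoxin β receptor, to see how much signal depends on each.

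The simple reading therefore fails. We can report 60 TNFSF14-binding clusters per cell after fifteen minutes of ligand exposure, but we have no figure yet for TNFRSF14.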